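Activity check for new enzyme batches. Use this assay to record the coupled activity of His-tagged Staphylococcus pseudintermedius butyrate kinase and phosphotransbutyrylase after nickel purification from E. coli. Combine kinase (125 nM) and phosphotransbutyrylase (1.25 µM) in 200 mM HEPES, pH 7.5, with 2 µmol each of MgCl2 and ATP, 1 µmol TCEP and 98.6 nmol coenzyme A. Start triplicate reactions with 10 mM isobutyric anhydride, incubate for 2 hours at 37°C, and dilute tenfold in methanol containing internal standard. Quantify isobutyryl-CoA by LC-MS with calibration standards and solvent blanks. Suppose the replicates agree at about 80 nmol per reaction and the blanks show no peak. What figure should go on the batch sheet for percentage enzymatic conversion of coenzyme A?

Dividing 80 nmol by 98.6 nmol gives me about 81%, but to call that enzymatic I need the product to depend on the enzymes. The intended route has the kinase phosphorylating isobutyrate and phosphotransbutyrylase transferring the acyl group to coenzyme A. Here, though, the substrate is isobutyric anhydride. It does hydrolyse to isobutyrate, but it also acylates thiols directly, and mixing an anhydride with coenzyme A in mildly alkaline water is a standard way to prepare acyl-CoAs.

Could that be only a minor background? The volume isn't given, but for roughly 0.1 to 1 ml, 10 mM anhydride is a tenfold to hundredfold excess over coenzyme A. At pH 7.5 there is enough thiolate to compete well with hydrolysis, and TCEP keeps the thiol reduced. I would expect substantial acylation within minutes, plausibly accounting for all 80 nmol. Solvent blanks contain neither reactant, so they cannot reveal this, and LC-MS sees the same molecule from either route.

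I would therefore enter no figure for enzymatic conversion, and write "not determinable; about 81% total conversion, including chemical acylation". An inactive batch would probably give much the same result. I would repeat the assay with sodium isobutyrate replacing the anhydride, alongside complete mixtures lacking the enzymes or ATP, and report background-corrected product at early time points, since a two-hour endpoint could conceal a weak batch.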